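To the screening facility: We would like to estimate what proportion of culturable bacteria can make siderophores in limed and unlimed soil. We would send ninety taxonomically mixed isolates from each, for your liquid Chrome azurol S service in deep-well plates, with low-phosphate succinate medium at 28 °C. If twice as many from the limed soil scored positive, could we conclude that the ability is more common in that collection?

Thank you for asking in advance. Your two collections may contain quite different organisms, yet both would be scored under one default. Whatever works poorly at that default tends to be counted as not working at all. Sensor developers meet this with DNA strands that bind their target but give no signal at a particular temperature, probably because their resting shape has shifted.

For you, the default is our medium, and the silent candidates would be producers that need another substrate. Both proportions could be too low. If the unlimed soil held more such strains, a difference in nutrition would look like a difference in siderophore ability.

You could not draw that conclusion from one carbon source. Succinate nearly silences one productive Rhodococcus, and glucose can do the same to a Pseudomonas. Please order parallel succinate and 20 mM glucose cultures, plus 5 mM benzoate if the budget allows. Because reduced phosphate can also lower output, we would first try about 70 mM on several isolates, reading supernatants and blanks after fivefold dilution in water. We would then sample on days 3, 5 and 9, and count an isolate as a producer if it is positive under any condition.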